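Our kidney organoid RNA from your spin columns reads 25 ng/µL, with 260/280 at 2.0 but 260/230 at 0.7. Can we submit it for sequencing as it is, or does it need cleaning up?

You can probably submit it as it is for standard RNA-seq. A low 260/230 after a spin column usually means a trace of guanidine thiocyanate from the lysis buffer. It absorbs strongly near 230 nm, so it skews the ratio in dilute RNA at levels that rarely affect library preparation.

1. Measure the concentration with a fluorometric RNA assay, since absorbance can overestimate it. Many library kits work well with 100 ng or less.
2. Check integrity on a Bioanalyzer or TapeStation. A RIN of 7 or above generally suits poly(A) selection, while lower values favour ribosomal depletion.
3. Send the facility those results and both ratios, and ask whether they enforce a purity cutoff or require DNase treatment.

Clean it up if they insist, or if you used a phenol reagent and the peak has shifted towards 270 nm. Use an RNA concentrator column or 1.8 volumes of RNase-free magnetic cleanup beads, and elute in about 15 µL. Allow for losing 10 to 30%, and treat all samples in the comparison alike.

For future preps, add an extra wash with the final ethanol-containing buffer, dry spin for two minutes in a fresh tube, and keep the column tip clear of the flow-through.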